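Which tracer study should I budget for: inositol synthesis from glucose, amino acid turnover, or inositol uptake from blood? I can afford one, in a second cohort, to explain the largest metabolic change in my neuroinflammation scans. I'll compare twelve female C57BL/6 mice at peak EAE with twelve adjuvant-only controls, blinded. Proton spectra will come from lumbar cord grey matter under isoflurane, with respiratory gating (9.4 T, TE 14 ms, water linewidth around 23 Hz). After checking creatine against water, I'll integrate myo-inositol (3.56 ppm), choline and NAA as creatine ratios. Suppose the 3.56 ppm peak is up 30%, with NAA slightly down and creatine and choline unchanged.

Two of these tracers assume that the extra signal at 3.56 ppm is inositol, so I want to know what else could differ between inflamed and control cord at that frequency. A falling denominator would inflate the ratio, but creatine is checked against water, and choline is steady. Oedema could shift the water reference somewhat, though it would not selectively raise one metabolite ratio by 30%. Both groups get adjuvant, isoflurane and gating, and blinding limits analyst bias.

The harder problem is glycine, whose singlet lies at about 3.55 ppm. At 9.4 T, a separation of 0.01 ppm is 4 Hz, far inside a 23 Hz linewidth. Integration will count both compounds, and at 14 ms both contribute strongly. Glycine is also a major inhibitory transmitter in spinal grey matter, so it is much more abundant here than in forebrain. Controls cancel its baseline contribution, but they cannot cancel a change caused by EAE.

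Gliosis makes increased inositol plausible, and slightly reduced NAA fits that picture. However, neuronal injury could equally accompany disturbed amino acid metabolism, so NAA doesn't identify the peak. Glycine would need a large proportional rise to explain everything, but it could explain enough to change which pathway deserves the money. Fitting inositol's other resonances would help only partly, since the 4.05 ppm signal is vulnerable to water suppression and the 3.27 ppm signal overlaps choline and taurine.

The first cohort can settle this without extra animals. I would rapidly freeze lumbar cord after the final scans and measure glycine and myo-inositol separately by mass spectrometry, sampling the scanned grey matter as closely as possible.

I would reserve the tracer budget until that result is in. If glycine accounts for most of the increase, I would fund amino acid turnover. If inositol does, I would fund uptake from blood, a tentative preference because barrier leakage and osmotic transporter induction both favour it over synthesis. If neither rises, I would fund no tracer on the strength of this peak.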